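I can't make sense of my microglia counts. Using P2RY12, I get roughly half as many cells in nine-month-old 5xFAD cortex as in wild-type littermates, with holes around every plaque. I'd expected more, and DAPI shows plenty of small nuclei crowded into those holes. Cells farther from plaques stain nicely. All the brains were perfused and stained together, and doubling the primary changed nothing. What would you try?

I would co-stain with Iba1 and PU.1, because your missing microglia are almost certainly sitting in those holes. P2RY12 is a homeostatic marker that microglia strongly downregulate around plaques, and nine-month-old 5xFAD cortex has a heavy plaque load. The crowded nuclei, good staining farther away and lack of response to more antibody all fit. TMEM119 also drops in these cells, so it won't help.

For a quick test, stain a few spare sections from each genotype for Iba1, P2RY12 and plaques. Rabbit Iba1 at 1:500 to 1:1,000 overnight at 4°C is a usual starting point, but choose goat or guinea pig Iba1 if your P2RY12 antibody is rabbit. You should see the holes fill with Iba1-positive cells that have little P2RY12. Methoxy-X04 overlaps with DAPI and thioflavin S bleeds across channels, so an amyloid antibody may be easier to fit in.

For the real counts, use PU.1-positive nuclei within Iba1-positive cells, since clustered cell bodies are hard to separate. PU.1 may need citrate antigen retrieval. If it won't cooperate, count DAPI nuclei enclosed by Iba1 in confocal stacks at about 1 µm steps, working through the slices because projections merge neighbors. Sample three or four matched sections per mouse, blinded where possible, and treat each mouse as one replicate. Balance the sexes, as females tend to carry more amyloid.

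If many of the nuclei turn out to be Iba1-negative, add GFAP or SOX9, since astrocytes also surround plaques. Include a no-primary control too, because plaques and lipofuscin autofluoresce at this age.

Keep your existing counts, but describe them as P2RY12-positive microglia. Report total microglial density alongside the P2RY12-positive fraction, split into cells near plaques, say within 20 µm of the edge, and those farther away. CLEC7A or CD11c would give positive evidence of the disease-associated state. I would expect total numbers to be up, as you predicted, with a smaller homeostatic fraction.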